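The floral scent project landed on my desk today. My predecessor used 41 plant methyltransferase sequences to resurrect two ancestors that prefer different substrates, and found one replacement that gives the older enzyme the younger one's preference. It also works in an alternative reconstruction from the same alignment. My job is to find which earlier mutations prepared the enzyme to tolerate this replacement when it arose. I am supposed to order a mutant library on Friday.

To ask what preceded this replacement, I need to know when it happened, and so far I know only that it is sufficient. With so few plants, several recent gains could have been merged into one ancient change. A powerful residue would switch the preference anyway, and I would build my library around the wrong ancestor. The alternative reconstruction is little comfort, since it inherits the same gaps. The order will have to wait for these steps.

1. Most importantly, I will collect every usable homolog, searching transcriptomes as well as genomes. I need depth within each lineage, particularly its earliest offshoots, and close outgroups.

2. I will infer the tree and both ancestors afresh and relist their differences. Testing the entire old list would not help if that list is wrong.

3. I will trace each candidate across the tree, read its posterior probabilities at both nodes and count its origins. Absence from early offshoots, with presence in separate nested clades, suggests convergence. Repeating this on increasingly large subsamples will show whether the placement settles.

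4. I will inspect the codons. Where a replacement takes two or three nucleotide changes, I will look for plants with intermediate residues. That distance is grounds for caution but disproves nothing.

5. I will assay the revised candidates in the revised older enzyme. If there are too many, I will begin with those within about 10 Å of the substrate and kept by most descendants. I will also test combinations and repeat the strongest candidate in another reconstruction.

6. I will name a likely historical cause, and design the library around it, only when timing and effect both hold. Recovering the same ancestral preferences does not establish timing.

The original assignment may survive. The evidence for this error comes from one enzyme family and gives no safe sequence count, so my subsampling must guide me. Friday's update will say that the replacement is sufficient in the reconstructed background and that its timing depends on current sampling.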